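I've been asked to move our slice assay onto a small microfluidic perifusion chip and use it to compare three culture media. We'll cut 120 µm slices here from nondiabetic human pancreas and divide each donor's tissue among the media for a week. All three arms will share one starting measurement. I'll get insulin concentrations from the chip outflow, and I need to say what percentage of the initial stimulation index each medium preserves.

All three percentages depend on that shared denominator, so its timing comes first. Human slices like ours have a lower index just after sectioning than they do a day later. The chip will be sampling the same tissue, so changing the hardware gives me no reason to ignore that. A cutting-day value would leave the ranking within a donor intact, but it would raise every percentage. Even the worst medium might seem to preserve everything.

I'll therefore hold all slices in one common medium for 24 hours, run the reference slices, and only then assign the others to their arms. Washout and chip settings will stay fixed. For each donor and medium, I'll calculate 100 × final index ÷ rested index.

I also need absolute basal and stimulated output in the table, since a medium could improve the ratio simply by lowering basal release. I can't claim that the rested value reproduces secretion in the living donor, so I'll call it the 24-hour reference. I'm reserving the chip for the day after each slicing session.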